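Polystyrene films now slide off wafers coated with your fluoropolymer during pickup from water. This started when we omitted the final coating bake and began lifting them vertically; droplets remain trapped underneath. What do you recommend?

Restore the final bake and return to your previous pickup angle, since both changes could contribute. My best bet is that trapped water is keeping the film from gripping an already low-adhesion surface, so it slides off during the vertical lift.

1. Bake according to the datasheet to remove solvent and anchor the coating. For an AF1600-type material, finishing at about 170 to 180 °C for 15 to 30 minutes is a reasonable starting point. Recoat any unbaked wafers that have peeled or blistered.
2. Pin one edge of the film to a dry part of the wafer, then withdraw slowly, at around 30 to 45 degrees and under 1 mm/s, so that water escapes ahead of the contact line.
3. Dry tilted at room temperature before annealing. Discard areas with droplets, which leave blisters or wrinkles.

To separate the causes, try baked and unbaked wafers with both lifts, using three of each combination. Also check the coating afterwards, because a patch that now wets with water suggests the fluoropolymer itself came off.

If films still slide, lower a dry coated wafer onto the floating film from above, or collect the film on a metal washer, let it dry and lay it onto the wafer. Avoid plasma or surfactant, as either changes the interface you want.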